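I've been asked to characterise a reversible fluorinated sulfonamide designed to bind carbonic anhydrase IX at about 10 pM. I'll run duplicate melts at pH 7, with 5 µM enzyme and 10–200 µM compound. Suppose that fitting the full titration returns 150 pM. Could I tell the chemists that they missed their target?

I'd be trusting an exceptionally tight complex to equilibrate against a clock. Where exchange lags behind a measurement, a fitted constant can reflect the failure of the model as much as the chemistry.

These inhibitors can leave the melting temperature flat beyond 1:1, conceivably through slow release. All my doses would sit on that shelf, each higher one implying a larger Kd. That alone could account for a fifteenfold miss, so I couldn't blame the compound.

I need the active enzyme concentration and a cluster of doses spanning 0.5–2 equivalents. If the rise ends at one equivalent, I'll pin the depletion model to the ligand-free and first saturated points only. Then I'll weaken binding at pH 5, refit with unfolding parameters for that pH, and calculate both intrinsic constants from the sulfonamide and zinc-water pKa values. Unless they fall within about twofold, the number goes to the chemists marked unconfirmed.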